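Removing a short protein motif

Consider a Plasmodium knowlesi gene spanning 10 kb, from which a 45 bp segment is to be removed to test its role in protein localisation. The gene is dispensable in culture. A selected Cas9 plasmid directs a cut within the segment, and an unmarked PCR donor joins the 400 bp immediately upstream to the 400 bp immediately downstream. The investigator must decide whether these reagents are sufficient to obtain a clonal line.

These reagents should suffice. Arms need lengthening to 800 bp or more when a deletion places them kilobases from the break. In this design both lie within 45 bp of it, where 400 bp performs almost as well as much longer homology, however large the surrounding gene. Transfect and select normally, expecting most survivors to be edited. Since efficiency varies between guides, confirm this by genotyping about six clones, and sequence across the new join to establish that the segment has gone.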